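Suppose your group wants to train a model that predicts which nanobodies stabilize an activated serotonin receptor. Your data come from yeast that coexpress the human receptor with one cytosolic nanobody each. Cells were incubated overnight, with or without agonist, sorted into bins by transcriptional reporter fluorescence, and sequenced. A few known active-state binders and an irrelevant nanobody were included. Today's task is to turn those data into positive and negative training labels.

The usual approach labels dim clones positive, because binders should obstruct G protein. That could teach your model to reject the best stabilizers. A coexpressed binder can apparently escort more receptor to the surface, outweighing the obstruction. Below saturation, output fold change is roughly surface receptor fold change times the fraction of signaling retained per receptor. You can get inhibition, or you can get twofold to over tenfold enhancement.

So begin with your known binders. Titrate agonist in the library format, subtract background, and divide by the irrelevant control at zero and maximal agonist. If they inhibit, your candidate positives are dim. If they enhance, look for about twofold or greater maximal output with unchanged basal output. If they disagree, keep both tails as separate classes.

Before training, retransform representatives, test an unrelated receptor, and confirm an agonist-affinity shift. Check whether surface receptor tracks signaling, too, because the chaperone explanation rests on limited, correlative evidence. And never carry these labeling rules to another receptor without measuring the direction again.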